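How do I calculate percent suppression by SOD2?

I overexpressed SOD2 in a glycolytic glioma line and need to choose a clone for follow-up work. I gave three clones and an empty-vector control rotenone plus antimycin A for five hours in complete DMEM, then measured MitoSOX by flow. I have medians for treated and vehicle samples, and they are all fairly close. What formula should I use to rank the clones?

Ranking these medians could make you discard good clones on the basis of noise. Your empty-vector cells barely responded, so there was almost no signal for SOD2 to suppress.

In glycolytic cells, glucose can mask the response to hours of these inhibitors, even at high doses. Repeat the challenge in glucose-free medium. The combination can raise MitoSOX strongly where neither inhibition nor starvation does much alone.

Wash twice with warm PBS, then add glucose-free DMEM containing normal glutamine and cystine, dialyzed serum, 0.5 µM rotenone and 100 µM antimycin A. That is a lot of antimycin, so try 1–10 µM too. Incubate for 4–6 hours, or less if cells start dying. Load 5 µM MitoSOX for 30 minutes without glucose, wash, and record live-cell medians.

Not every lab sees this dependence, so first test empty-vector cells with vehicle and inhibitors in both media. Once they shift clearly, calculate:

Percent suppression = 100 × (1 − Δclone/Δvector)

Each Δ is the inhibitor median minus the vehicle median in the same medium.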